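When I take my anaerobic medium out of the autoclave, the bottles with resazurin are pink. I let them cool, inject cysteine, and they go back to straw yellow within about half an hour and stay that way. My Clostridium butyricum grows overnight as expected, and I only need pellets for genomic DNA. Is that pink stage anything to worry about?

No, that's normal. Pink means the medium isn't yet reduced, which is what you'd expect before the cysteine goes in. The return to straw yellow shows it has been reduced, and staying that way shows your seals are holding. C. butyricum is fairly forgiving, and the pink stage won't affect your DNA.

Keep inoculating once the colour has cleared. If an occasional bottle stays pink or turns pink again, discard it and replace the stopper, since air has probably got in.

For the DNA, harvest in late exponential phase if you can, because older cultures sporulate and spores resist lysis. About 30 minutes with lysozyme at 37 °C helps the yield. Vent the bottles with a needle before opening them, as this organism makes plenty of gas.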